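When does collecting more data stop helping? Think of genotyping CRISPR-edited cells in droplets. Long deletions can be undercounted, possibly because their products give too few reads to be called. Run more cells the same way, and you get a tighter estimate of the wrong editing rate.

Or take a census of soil bacteria by PCR. One group can be inflated, perhaps because its neighbours amplify less well, and deeper sequencing simply rereads that skewed product. In both cases the distortion comes before the counting.

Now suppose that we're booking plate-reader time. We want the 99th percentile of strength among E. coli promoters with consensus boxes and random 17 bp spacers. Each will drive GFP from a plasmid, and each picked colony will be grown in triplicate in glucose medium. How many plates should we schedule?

You could calculate a sample size, but you'd be assuming that every sequence has an equal chance of becoming a colony. Our colonies are the called cells, or the amplified soil genes. If the strongest promoters drop out beforehand, fifty plates will give you a very precise percentile that is too low.

And these nearly optimal libraries can lose most of their variants that way, leaving clones loaded with motifs that hold transcription back. Don't count on weaker translation to fix it. Schedule a pilot first: your library, a less active 15 bp version and a promoterless version, with equal DNA and the same cells. Replicate the assemblies, since triplicate wells only remeasure survivors. Compare colony counts and several dozen sequences from each. If they agree, do your usual sample-size calculation. If they show selection, hold the booking, because extra plates won't reach past that false ceiling.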